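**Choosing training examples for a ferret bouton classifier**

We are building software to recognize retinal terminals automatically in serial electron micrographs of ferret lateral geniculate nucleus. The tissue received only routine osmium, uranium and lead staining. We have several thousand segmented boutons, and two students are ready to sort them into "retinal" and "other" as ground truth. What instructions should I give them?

**Best answer**

Annotators usually pick large profiles with pale mitochondria, but interneuron dendritic terminals (F2 boutons) can share both features, and your software would learn the mistake. Have the students view each pale or ambiguous candidate in full and follow its stalk. An incoming synapse, or a parent dendrite bearing presynaptic sites, sends it to "other." Otherwise, an axon with consistently pale mitochondria supports "retinal." Flag the rest as unresolved.

This caution rests on limited mouse evidence, and labs disagree, so blind-score some traced ferret interneuron terminals to see how often they look retinal.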